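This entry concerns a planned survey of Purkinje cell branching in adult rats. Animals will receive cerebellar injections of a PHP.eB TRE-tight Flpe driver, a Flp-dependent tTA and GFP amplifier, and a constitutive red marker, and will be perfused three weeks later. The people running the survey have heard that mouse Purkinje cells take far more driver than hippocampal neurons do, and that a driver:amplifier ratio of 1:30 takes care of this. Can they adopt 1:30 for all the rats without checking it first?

No, a new species needs its own titration. In adult mice given local PHP.eB, Purkinje cells are about as sparse at 1:30 as CA1 cells are at 1:10,000–1:1,000. A similar gap is reasonable to expect in rats, but needs confirming in a pilot.

1. Adjust for your titres, because these ratios are stock volumes of driver at 1.85 × 10^13 vg/ml and amplifier at 1.33 × 10^13 vg/ml.
2. Prepare 1:30 from 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker. This is the leading candidate, since a hippocampal dilution risks leaving too few cells.
3. Prepare 1:300 and 1:3,000 by diluting only the driver further, so that any difference can be traced to it.
4. Inject equal volumes locally, and at three weeks count green Purkinje cells as a fraction of red ones. The marker separates poor infection from infrequent switching.
5. Inspect both the centre and the edges, as the centre tends to be denser.

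Commit the remaining rats only once a ratio gives separable arbors.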